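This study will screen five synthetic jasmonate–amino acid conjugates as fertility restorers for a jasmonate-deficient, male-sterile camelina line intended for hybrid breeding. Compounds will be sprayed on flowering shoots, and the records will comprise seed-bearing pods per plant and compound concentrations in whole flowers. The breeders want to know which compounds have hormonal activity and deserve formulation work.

**Qualifying the screen.** No candidate will be scored negative unless identically applied JA-Ile reproducibly restores pod set. In Arabidopsis, sprays of this natural hormone are essentially ineffective, although methyl jasmonate (MeJA) is dependable. Ranking by pods alone could therefore discard active compounds. Because the evidence is slight and comes from another species, a pilot will compare 500 µM JA-Ile, 440 µM MeJA in isolation, and 0.1% Tween-20 vehicle, each applied daily to at least six plants for fourteen days.

**Endpoints.** We will report the proportion of plants responding and pods per plant, discounting isolated, unrepeated pods. Floral concentrations will not count as proof of anther exposure.

**Decisions.** Failure of MeJA will trigger troubleshooting. Failure of JA-Ile alone will leave all negatives unclassified and prompt exploratory application inside buds or COI1 binding tests with multiple JAZ proteins. Where JA-Ile succeeds, candidates will be run beside all three controls, and failures will be attributed to lower activity or poorer delivery. Successful candidates will advance, with conversion to JA-Ile noted as a possible explanation.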